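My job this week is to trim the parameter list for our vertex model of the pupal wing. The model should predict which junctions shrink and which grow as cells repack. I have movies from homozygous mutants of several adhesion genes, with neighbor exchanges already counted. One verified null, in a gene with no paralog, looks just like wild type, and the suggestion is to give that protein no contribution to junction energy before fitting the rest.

Setting that term to zero claims more than these movies show. Junctions compete, so an exchange can depend on how adhesive one contact is relative to those beside it. Taking the protein from every cell may leave that balance intact. A model without the protein and a model sensitive to differences in it could both fit this mutant. More movies will not separate them, and neither will the clean allele or the lack of a paralog.

I need tissue in which neighbors differ, so I will request small, marked FLP/FRT clones of the same allele. For each quartet, I will record the position and genotype of all four cells and of the cells around them. The protein could act on the quartet's perimeter even if it never appears at the central junction.

The sorting matters most. I will classify quartets by whether the mutant cells are losing contact, gaining contact or surrounding the group, and by whether one or both of a pair are mutant. An average over all clones could bury one sensitive arrangement among many harmless ones.

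Once wild-type exchanges are complete, I will score each quartet as retaining its old junction, stalled at a four-way vertex, completed or abnormally sorted. For each class, I will divide defective quartets by quartets scored, then compare that fraction with fully wild-type quartets in the same wing and with the homozygote. I will also check whether sensitive positions match the protein's localization and any mosaic results for its binding partner.

If defects concentrate in mixed quartets, the model should keep a term for differences between neighbors, although an imposed imbalance would not prove that a natural one drives repacking. If all classes are well sampled and normal, dropping the term is defensible. Until then, I will fit both versions and mark the parameter as unresolved.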